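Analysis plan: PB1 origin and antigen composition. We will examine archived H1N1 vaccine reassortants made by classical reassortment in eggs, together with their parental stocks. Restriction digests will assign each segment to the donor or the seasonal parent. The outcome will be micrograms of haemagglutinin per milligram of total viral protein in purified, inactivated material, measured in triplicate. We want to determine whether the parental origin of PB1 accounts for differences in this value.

The PB1 assignments rest on digests of egg-grown stocks. In such stocks, Sanger sequencing occasionally shows both parents' PB1 despite a single RFLP assignment, and nearly all carry amino acid differences from their parents. Grouping by digest alone could credit PB1 with the effect of either. We will therefore proceed as follows.

1. We will sequence all eight segments, since any could affect composition. RNA will come from the passage that supplied the assayed material and from the actual parental stocks. Every amino acid difference will be tabulated.

2. We will inspect raw traces wherever the parents differ. Both alleles at several sites along a segment will define a mixed sample.

3. Mixed samples will be resequenced from freshly extracted RNA with a no-template control, to distinguish mixed stocks from handling artefacts. For persistent mixtures we will first try plaque purification, then genotype and assay several subclones. Unresolved stocks will not count as evidence for either parent's PB1.

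4. We will measure our detection limit by sequencing known mixtures of the parents.

5. For clean traces, we will calculate the hidden fraction needed to explain the result as f = (observed − A)/(B − A), where A is the assigned parent's value and B is the other parent's, on a linear scale. Mixture will be dismissed only where f clearly exceeds the detection limit. This calculation requires an additive readout, so we will not use it where a rare population could have taken over during growth between the sequenced sample and the assayed harvest.

6. We will compare independently derived reassortants for each PB1 origin, because subclones share their founder's mutations. Separate crosses often share mutations too, so we will check whether any substitution, or any other segment, divides the stocks in the same way as PB1.

7. We will attribute the difference to PB1 if it follows PB1 across verified clones and survives that check. Otherwise, we will report stock-level values without assigning them to PB1.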